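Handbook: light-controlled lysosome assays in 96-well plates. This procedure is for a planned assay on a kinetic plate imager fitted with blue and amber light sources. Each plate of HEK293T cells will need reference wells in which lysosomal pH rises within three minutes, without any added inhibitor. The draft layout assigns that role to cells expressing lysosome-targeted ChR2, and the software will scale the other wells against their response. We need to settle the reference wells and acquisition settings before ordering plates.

1. Assign the rising-pH reference to lysosome-targeted NpHR3.0. The draft choice would turn the scale upside down. ChR2 is permeable to protons, yet in HEK293T cells its activation at 488 nm lowers lysosomal pH in about one to three minutes. This depends on V-ATPase, which will be active in inhibitor-free wells. The chloride pump NpHR3.0 raises pH under those conditions.

2. Transfect the reference wells with mCherry-tagged NpHR3.0 and lysosomal pHluorin. The tag shows which cells express the pump, and pHluorin gains fluorescence as the lumen loses acidity.

3. Put tag-only wells with the same reporter next to them. Illumination can vary across a plate, and the comparison only works if both receive the same dose.

4. Acquire a baseline at 488 nm, then stimulate at 594 nm and keep imaging for three minutes. Time each well from its own light onset, because the response develops over minutes and scanning delays would distort it.

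5. Subtract background, divide each reading by that well's baseline, and subtract the mean tag-only value at the same time point. This accounts for changes caused by the light itself. Require a progressive positive difference before accepting the reference, since a new instrument may deliver a different light dose.

6. Use ChR2 only if you want a falling-pH reference. Give those wells, and their own tag-only neighbours, 10 µg/ml pHrodo Red dextran for six hours at 37°C, followed by a one-hour chase. Reading pHluorin would open the channel during the baseline.

7. Enter the sign for each reporter separately. Increased pHrodo signal means lower pH, whereas increased pHluorin signal means higher pH. Scale wells only against a reference carrying the same reporter.

8. Limit scoring to the first three minutes, the period for which these directions are established. Order the plates with NpHR3.0 in the rising-pH positions.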